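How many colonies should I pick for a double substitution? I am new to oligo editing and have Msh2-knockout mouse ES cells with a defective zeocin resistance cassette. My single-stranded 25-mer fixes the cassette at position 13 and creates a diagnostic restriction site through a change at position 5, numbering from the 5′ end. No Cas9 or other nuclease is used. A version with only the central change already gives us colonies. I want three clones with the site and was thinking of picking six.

Order the oligo with phosphorothioate linkages at 5–6, 6–7 and 7–8 before you worry about colony numbers. That choice changes the screening effort roughly tenfold.

With a normal backbone, six picks could easily contain no clone with your site. The 5′ arm is apparently severed by an endonuclease after the oligo pairs with the chromosome. Whenever the cut falls between your substitutions, the cell gains resistance and nothing else.

Here is the full procedure.

1. Make the cassette correction at position 13 a locked nucleic acid (LNA), and keep the site-creating base as plain DNA.

2. Put the three protected linkages immediately 3′ of that base, leaving every other bond a phosphodiester. Position matters greatly. An adjacent block should keep the site in around nine colonies out of ten. Shift it three bonds inward and expect about half, probably because the enzyme can cut in the gap. Put it at the 5′ tip and expect no benefit. A terminal LNA or acridine boosts colony numbers but hardly changes the share with both edits.

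3. Transfect protected and plain versions side by side. Seed more cells than for your single edit, as the additional 5′ mismatch reduces recovery even in a knockout.

4. Count resistant colonies per cell, genotype a sample to find the double-edited fraction p, and rank the oligos by the product. Do not skip this, because the expected rates rest on one locus and one mutation position.

5. Pick enough colonies, n, that Binomial(n, p) yields at least three successes with 95% probability. Seven cover you down to a p of 0.7, while a p of 0.1 needs about sixty. Confirm by sequencing and freeze extras.

If you later move the site into the 3′ arm, make that base an LNA instead and add no protection further out. Also, do not count on this rescue in cells with working mismatch repair.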